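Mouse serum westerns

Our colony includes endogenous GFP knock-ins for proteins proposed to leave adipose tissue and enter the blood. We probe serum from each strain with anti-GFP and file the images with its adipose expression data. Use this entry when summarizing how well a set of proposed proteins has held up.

Proteins that truly circulate often give blank lanes, possibly half or more, because tags disrupt secretion, get removed or give faint signals.

1. Blot at least five comparably tagged, established serum proteins of varied abundance alongside the candidates, because one bright control hides misses.
2. Calculate the fraction detected, retaining failures, since they estimate the false-negative rate.
3. Judge the candidates' detection rate against that fraction, because even a flawless list should only roughly match it.
4. Record blanks as inconclusive regardless of expression, since abundant transcript does not guarantee a band.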